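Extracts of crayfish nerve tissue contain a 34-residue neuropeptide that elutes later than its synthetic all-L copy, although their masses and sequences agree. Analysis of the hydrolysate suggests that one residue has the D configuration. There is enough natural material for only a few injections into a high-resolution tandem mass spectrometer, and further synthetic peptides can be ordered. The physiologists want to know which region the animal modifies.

Because epimers yield identical fragment masses, a site can show only through altered shares of the fragment signal. Those shares depend on the precursor's charge. Fewer mobile protons might seem protective, but a lower charge can lose the site despite full sequence coverage. With no established mechanism to predict this, order a central epimer and select the charge that reveals its known site before injecting the extract.

Acquire about twenty higher-energy collisional dissociation spectra per peptide at that charge, starting at 20% normalised energy. Assign b and y ions within 10 ppm, separating their charges. Dividing each by their summed intensity removes loading, and subtracting the all-L share removes the ordinary sequence pattern. What remains is ΔI = natural share − all-L share.

Apply a t-test to each y²⁺ difference, checking that repeat all-L runs cancel. The strongest significant gain, at y(n), marks cleavage after residue 34 − n, implicating that residue or its predecessor. Quote roughly three residues. Terminal regions may give no signal, and transfer to neuropeptides is unproven, so verify the result with the corresponding synthetic epimer.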